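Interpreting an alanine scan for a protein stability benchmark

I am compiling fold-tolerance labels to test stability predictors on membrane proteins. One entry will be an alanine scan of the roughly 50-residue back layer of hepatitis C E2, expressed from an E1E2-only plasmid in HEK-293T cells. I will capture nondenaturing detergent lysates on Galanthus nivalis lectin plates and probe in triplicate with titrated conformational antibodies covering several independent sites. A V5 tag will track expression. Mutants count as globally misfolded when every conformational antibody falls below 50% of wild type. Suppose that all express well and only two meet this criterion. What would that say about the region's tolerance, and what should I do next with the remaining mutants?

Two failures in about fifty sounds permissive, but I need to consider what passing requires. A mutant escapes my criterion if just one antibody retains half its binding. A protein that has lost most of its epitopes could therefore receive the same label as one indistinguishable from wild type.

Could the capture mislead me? My antigen comes from a detergent lysate, so it has left its membrane before any antibody sees it. Extraction and lectin enrichment might change which molecules I sample or how their epitopes are displayed. V5 shows that the protein was made, and triplicate titrations show that the reading is reproducible, but neither tells me that it would look the same inside the cell. Because E1E2 stays largely intracellular, I would need permeabilised cells to find out.

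I could not predict the outcome from the design. What has been found experimentally for this complex is that the back layer is unusually sensitive to presentation, and many times more mutants can appear misfolded in cells than on lectin plates. That knowledge is limited, has no established explanation, and does not make either assay the true measure of folding.

I will read two failures as leaving tolerance unresolved, with a real risk that the lysate understates the damage. Next I will stain every remaining mutant in fixed, permeabilised cells with the same panel and cutoff, by flow cytometry. Any that pass only one assay will be labelled format-dependent.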